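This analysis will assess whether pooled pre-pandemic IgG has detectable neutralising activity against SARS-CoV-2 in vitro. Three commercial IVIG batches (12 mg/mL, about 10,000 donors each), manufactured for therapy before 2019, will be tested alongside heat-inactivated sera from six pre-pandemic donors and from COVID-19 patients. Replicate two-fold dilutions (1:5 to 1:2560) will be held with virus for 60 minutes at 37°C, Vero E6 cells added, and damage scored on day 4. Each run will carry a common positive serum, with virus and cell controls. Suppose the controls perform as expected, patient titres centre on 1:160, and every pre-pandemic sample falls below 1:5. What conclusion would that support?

The controls and patient titres show that the assay detects neutralisation, leaving the question of whether something peculiar to IVIG could conceal it.

Manufacture can involve ethanol, low pH and solvent or detergent, but process reagents are reduced to traces, and therapeutic IgG is made to retain antibody function. Stabilisers such as glycine, proline or sugars do not appreciably block binding once diluted in buffered medium. Residual detergent would tend to inactivate this enveloped virus, mimicking neutralisation. Toxicity could hide protection, but would have to destroy Vero cells at a fivefold or greater dilution of an infusible product, which is unlikely.

Handling losses are similarly small. Adsorption to plastic is negligible at milligrams per millilitre, and IgG tolerates an hour at 37°C. Heat inactivation removes serum complement while sparing IgG, and the six sera agree with the pools without having undergone manufacture. At 12 mg/mL, the pools also start near normal serum IgG concentration, making the comparison fair.

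The result would support the conclusion that these pre-pandemic pools have no detectable SARS-CoV-2 neutralising activity in this assay at 1:5, nominally 2.4 mg/mL, placing them more than 32-fold below typical patient titres. It would not exclude non-neutralising cross-reactive antibodies or rare donors whose activity was diluted by pooling.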